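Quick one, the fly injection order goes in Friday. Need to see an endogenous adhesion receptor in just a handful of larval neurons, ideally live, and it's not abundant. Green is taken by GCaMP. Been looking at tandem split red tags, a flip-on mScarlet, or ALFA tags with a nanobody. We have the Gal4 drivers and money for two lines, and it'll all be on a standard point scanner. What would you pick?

I'd pick the flip-on mScarlet, knocked into the endogenous locus and switched on with your Gal4 and UAS-FLP. It gives you live, cell-specific labeling at native levels with the least troubleshooting. Split red tags complement less reliably than green ones, so copies may buy little, and unbound fluorescent nanobody can swamp a scarce receptor.

Use mScarlet3 or mScarlet-I, and include ALFA tags in the conditional cassette, so you can fix and stain the same flies if the live signal is too faint. Choose a site known to tolerate tags, keeping any C-terminal PDZ-binding motif free, and check before Friday that the unflipped allele should still make normal receptor.

I'd spend the second line on a tandem mScarlet version, since brightness is your main risk. If nobody has tagged this receptor successfully, spend it on a second insertion site instead.

On the point scanner, use 561 nm excitation, your most sensitive detector and a pinhole of 1.5 to 2 Airy units, with no-FLP larvae as the background control. Flipping is permanent, so early Gal4 expression can label extra cells. Test your drivers with a flip-out reporter while the injections are under way.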